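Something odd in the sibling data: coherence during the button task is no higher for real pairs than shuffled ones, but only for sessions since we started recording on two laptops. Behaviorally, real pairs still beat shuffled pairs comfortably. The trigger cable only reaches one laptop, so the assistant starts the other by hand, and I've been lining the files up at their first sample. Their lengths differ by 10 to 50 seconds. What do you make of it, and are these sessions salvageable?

The files are almost certainly misaligned, and the sessions are probably salvageable. Matching first samples pairs moments that may be tens of seconds apart, which makes real partners look like shuffled ones. Behavior survives because the task computer times both players on one clock. The length difference won't give you the offset, though, since it also includes the difference in stopping times.

First, look for acquisition start times in the raw file headers. Correct these for the difference between the laptop clocks, bearing in mind that today's difference may not hold for older sessions. Then shift the untriggered recording, copy the markers across, trim to the overlap and recompute coherence. Check that the sampling rates match, too.

If the timestamps are unreliable, look for physical events you can tie to the task log, such as movement at breaks or button presses in an accelerometer channel. Failing that, slide the known task schedule along the untriggered recording to find where it best fits that person's responses. This is rougher, and evenly spaced blocks can give a match that is a whole block off. Within about a second is generally adequate for slow fNIRS coherence, whereas EEG needs far finer timing. Don't choose the lag that maximizes coherence between partners, because that manufactures your effect.

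The quickest check is to offset one partner by 10 to 50 seconds in a few older sessions and see whether the advantage over shuffled pairs disappears. Those sessions also let you test signal-based recovery against a known answer. Any session you can't align can still contribute behavioral data, and I'd report coherence with and without the repaired ones.

Before the next session, split the trigger to both laptops or record through Lab Streaming Layer, with markers at the start and end so you can also measure clock drift.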